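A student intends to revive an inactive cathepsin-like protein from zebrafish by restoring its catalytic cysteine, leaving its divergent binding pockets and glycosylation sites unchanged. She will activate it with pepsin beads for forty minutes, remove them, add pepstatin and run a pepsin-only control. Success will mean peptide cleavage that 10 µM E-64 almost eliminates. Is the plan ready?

Pepsin carry-over is the obvious worry, but the pepstatin and pepsin-only control cover it. Less obviously, success is defined by two properties when the mutation addresses only one. Such definitions exclude true positives in which the properties have come apart, much as screening T cells for multiplication loses some that kill tumours without measurably dividing.

The divergent pockets might admit substrate but bind inhibitor poorly, and she would dismiss real activity as contamination. A restored cathepsin B paralog can be active despite E-64 resistance and failed probe labelling, and can degrade itself rapidly. Her protein may differ, but the plan should allow for this.

She should add the unmutated parent, prepared identically, and try activations of five minutes or less alongside longer ones, assaying each without delay. A gel should confirm that the parent is processed and survives. Reproducible, concentration-dependent cleavage by the processed mutant alone then counts as rescue, even if inhibition is weak.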